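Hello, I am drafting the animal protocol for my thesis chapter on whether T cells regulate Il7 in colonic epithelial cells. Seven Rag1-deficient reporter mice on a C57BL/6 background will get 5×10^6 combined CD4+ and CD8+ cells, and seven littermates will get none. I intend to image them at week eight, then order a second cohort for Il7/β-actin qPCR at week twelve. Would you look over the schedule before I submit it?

Merge the cohorts and use one endpoint, such as week twelve. After transfer, the colon wall thins and reporter light drops, yet Il7/β-actin goes up a little. Not every lab sees the same thing, and the opposing changes aren't established in the same mice, so test for them in yours. Your current schedule would confuse a disagreement between assays with a difference in timing or animals.

Photograph the light from each excised colon, then divide matching segments between histology and RNA. Add two validated references, and abandon β-actin if it alone gives a rise. For each animal, score thickness at six to eight sites and the Ki67-positive fraction in five to six crypts. Treat differences within the scatter between mice as inconclusive.

Even agreement won't give you expression per cell, since one assay sums output and the other gives a ratio. An mRNA increase could come from more active cells or a different mix of cells. Write the chapter around three separate results: total light, relative mRNA and epithelial measurements.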